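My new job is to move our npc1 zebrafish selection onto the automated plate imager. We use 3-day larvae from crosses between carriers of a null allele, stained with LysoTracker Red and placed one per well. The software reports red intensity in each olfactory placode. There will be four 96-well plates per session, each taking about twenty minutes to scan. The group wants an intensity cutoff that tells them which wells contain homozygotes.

The schedule matters more than the cutoff. If I scan freshly stained fish, mutants will be only a little brighter, and a better camera cannot remove overlap between animals. I need to let sibling placodes lose their dye while mutant placodes retain it.

Each batch will therefore get one hour in 1 µM dye, three rinses, and then two hours in plain egg water in the dark incubator at 28.5°C. Only then will I anesthetize and scan. Staining everything together would give the last plate an extra hour of washout, so I will start batches twenty minutes apart.

I will fix the exposure and put stained wild types on every plate. If those still glow, that batch needs fresh water and more time. Wells that stay well above the faded controls are my candidates, and they should make up around a quarter of the cross.

I have no validated cutoff for this instrument. I will image a pilot at one, two and three hours, genotype all its larvae, and choose settings that exclude siblings without losing too many mutants.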